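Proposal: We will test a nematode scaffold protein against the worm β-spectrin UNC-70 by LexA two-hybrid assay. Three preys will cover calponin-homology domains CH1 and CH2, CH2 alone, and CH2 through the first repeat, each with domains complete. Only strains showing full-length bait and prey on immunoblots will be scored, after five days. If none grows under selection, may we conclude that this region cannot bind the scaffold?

Review: Poor expression is the obvious objection, but your immunoblots cover it. My concern is that all three fragments preserve the same unit. If something within it inhibits the rest, three failures amount to one failure repeated. Nested protein truncations can deceive this way, all being inactive until a larger deletion recovers some function, possibly by eliminating an interfering remnant.

With CH2 intact throughout, you could declare a binding region inert. In mouse βII-spectrin, a prey freed of CH1 can still bind barely detectably, yet give a strong signal once the first CH2 helix also goes. Masking is the probable explanation, and whether the worm protein behaves similarly needs testing.

Add a prey that starts just after that helix, using an alignment to mouse 185–411, and retain the linker and repeat. Compare it with your matching intact prey on 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Until then, report only that these three constructs show no interaction.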